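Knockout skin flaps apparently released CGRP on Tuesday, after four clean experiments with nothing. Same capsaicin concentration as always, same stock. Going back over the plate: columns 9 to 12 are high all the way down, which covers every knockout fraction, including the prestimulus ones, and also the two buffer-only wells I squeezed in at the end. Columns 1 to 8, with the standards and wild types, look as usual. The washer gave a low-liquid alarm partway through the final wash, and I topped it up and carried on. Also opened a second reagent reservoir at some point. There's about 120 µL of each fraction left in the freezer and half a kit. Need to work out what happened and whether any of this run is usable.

This looks like a plate artefact, since buffer alone can't release CGRP. My best bet is that columns 9 to 12 were underwashed when the washer ran low, leaving conjugate behind. A contaminated second reservoir is next, especially if it started at column 9.

I'll check the washer log, prime it and check its dispensing, then run blank wells with fresh reagents and clean reservoirs. If those are clean, I'll rerun the knockout fractions with standards, buffer and a few wild types, mixing genotypes across columns. At 100 µL per well I only get one shot, so duplicates would need dilution. If only the stimulated knockout fractions stay high, I'll regenotype.

Columns 9 to 12 are unusable, even with background subtraction. Columns 1 to 8 can stand if the repeated wild types agree.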